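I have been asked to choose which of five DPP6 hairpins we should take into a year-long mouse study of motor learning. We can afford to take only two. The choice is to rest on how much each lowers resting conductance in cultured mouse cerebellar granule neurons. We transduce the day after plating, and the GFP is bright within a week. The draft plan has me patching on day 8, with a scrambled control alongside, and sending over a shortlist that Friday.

Any hairpin I reject will never be tested again, so false negatives are my main worry, and day 8 invites them. At 8–10 days in vitro these neurons are still changing electrically. They settle at about two weeks, when losing DPP6 changes conductance much more. The scrambled control corrects for drift, but neither it nor dividing by capacitance can recover an effect that has yet to develop. The shortlist will have to wait.

1. I will book days 14–18, counted from plating, and arrange feeding and spare coverslips to last. If I run short of cells, I will add preparations and keep the dates.

2. I will confirm that control cells fire strongly and repetitively without sodium channel blockers, and that their resting potential and input resistance no longer trend across days. If our protocol has not been characterised, I will first pilot control and knockdown cells near days 10, 14 and 18, then fix the window.

3. I will interleave all six conditions, measure G = ΔI/ΔV with small steps near rest, and log capacitance, resting potential and threshold current.

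4. A working hairpin should depolarise cells, raise input resistance and lower threshold current, with capacitance unchanged. Good hairpins may tie near a conductance floor, which I will estimate from our cells. I will report a tie as a tie.

5. For the finalists, the control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Sensitivity to pH 6.0, zinc or muscarine should be lost, and hairpin-resistant DPP6 should restore resting properties. I will judge acid block by conductance, since acid also blocks sodium channels.

The evidence on timing is thin and qualitative, and longer hairpin exposure may contribute alongside maturation. I cannot claim that day 8 would reorder the hairpins, only that it could make a useful one look inactive.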